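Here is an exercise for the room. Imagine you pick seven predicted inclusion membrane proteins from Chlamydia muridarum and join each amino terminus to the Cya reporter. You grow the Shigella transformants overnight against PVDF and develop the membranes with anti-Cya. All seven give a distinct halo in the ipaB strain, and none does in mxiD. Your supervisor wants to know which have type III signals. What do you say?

Remember where colony blots mislead us with Inc fusions. It is when there's no halo, since most such fusions still secrete in liquid and must be retested there before anyone calls them negative. Now look at our seven. Does any call depend on a missing halo in ipaB? No. Each has a halo with the apparatus active and none with it disabled, and that pattern is sufficient by itself. You tell your supervisor that all seven carry amino-terminal type III signals that Shigella recognizes.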